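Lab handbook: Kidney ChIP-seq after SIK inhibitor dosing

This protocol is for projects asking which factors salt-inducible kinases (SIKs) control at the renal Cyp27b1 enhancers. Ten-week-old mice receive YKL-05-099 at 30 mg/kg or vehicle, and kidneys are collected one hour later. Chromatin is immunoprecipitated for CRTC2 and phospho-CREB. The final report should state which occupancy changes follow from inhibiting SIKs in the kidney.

1. Measure serum parathyroid hormone (PTH) and FGF23 from 30 minutes to 24 hours, including one and three hours. YKL-05-099 can raise PTH enough to produce a hormone-sized phospho-CREB response, which drug versus vehicle alone would credit to renal SIKs. FGF23 may dampen later expression. Labs differ on the PTH rise, so check our animals even when calcium and phosphate are normal.

2. Add SK-124, injected PTH and matched vehicles. A structurally unrelated inhibitor separates the two routes, provided your serum data show that it leaves PTH unchanged.

3. Pilot each harvest time, because renal phospho-CREB occupancy after injected PTH can peak around 30 minutes and vanish by 60.

4. Divide treated by vehicle normalized read density at each enhancer. Inspect raw counts, since low baselines inflate ratios.

5. Confirm that SK-124 recruits CRTC2, because a negative result requires target engagement. Score changes shared by both inhibitors as probably on-target, and those confined to PTH and the PTH-raising drug as probably indirect.

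6. Repeat with PTH signaling blocked, since compounds also differ in potency and off-target activity. Only direct effects should persist.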